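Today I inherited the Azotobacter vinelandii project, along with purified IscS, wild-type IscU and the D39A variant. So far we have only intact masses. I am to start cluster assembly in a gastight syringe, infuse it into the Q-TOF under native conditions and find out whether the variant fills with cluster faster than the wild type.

Whatever I spray from is also what IscS has to work in. Our standard ammonium acetate inhibits assembly, and a sluggish sulfur supply could hide the mutation's effect. I will therefore use deoxygenated 200 mM ammonium formate at pH 8.0. Even that is slower than Tris/NaCl, so I need anaerobic 456 nm traces for both scaffolds in formate and Tris/NaCl first. The ratio of initial slopes gives me the penalty. If the ranking holds and the MS curves follow the optical ones, I can report a comparison within formate.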